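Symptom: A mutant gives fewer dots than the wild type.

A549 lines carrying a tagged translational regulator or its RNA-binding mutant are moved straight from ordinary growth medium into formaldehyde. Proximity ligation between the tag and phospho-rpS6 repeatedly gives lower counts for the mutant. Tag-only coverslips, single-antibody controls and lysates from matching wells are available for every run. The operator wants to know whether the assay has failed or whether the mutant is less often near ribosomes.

**Assessment:** Low counts can be a preparation artifact when living cells receive emetine or a strong, long cycloheximide treatment, such as 200 µg/ml for an hour. Regulatory proteins may then be lost from stalled ribosomes, and eIF2α phosphorylation, a sign of arrested initiation, may rise. These cells went directly from growth medium into fixative, so that explanation does not apply. Fixation alone can capture the association, and the standard comparison is appropriate.

**Action:**

1. Inspect the tag-only and single-antibody controls. They should show few dots. If they are crowded, correct the blocking or antibody concentrations before interpreting the samples.
2. Confirm that both lines were grown to similar density, processed together and imaged with the same settings.
3. Count dots per cell using one threshold throughout, preferably with the sample names hidden. Check that neighboring dots have not merged.
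4. Blot the matching lysates for the tag, phospho-rpS6 and total rpS6. A shortage of either epitope can lower counts without any change in the tendency to associate.
5. For each run, calculate relative signal as (mutant − background)/(wild type − background), using the tag-only mean as background.
6. Summarize that ratio and its uncertainty across independent runs. Cells sharing a coverslip do not count as independent replicates.

**Interpretation:** If the controls are clean, epitope levels are comparable and the ratio is consistently below one, accept the result. The mutant is less often close to ribosomes carrying phospho-rpS6. This is a statement about proximity and does not establish direct contact.

If the mutant is less abundant, repeat the comparison with lines matched for expression. If phospho-rpS6 differs, check feeding times and confluence before attributing the gap to association. Nothing here calls for adding an inhibitor or changing the fixation routine.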